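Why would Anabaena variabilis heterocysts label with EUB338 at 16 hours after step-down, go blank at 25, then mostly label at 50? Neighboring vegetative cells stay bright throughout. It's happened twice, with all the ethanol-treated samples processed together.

My best bet is that the heterocyst envelope is temporarily blocking the probe. At 16 hours you have mostly proheterocysts with unfinished envelopes, whereas by 25 the polysaccharide and glycolipid layers are complete. Bright neighbors and shared processing argue against a general hybridization failure, and working heterocysts still need ribosomes.

In ethanol-treated Anabaena, mature heterocysts can label again by about two days, probably because the envelope gets leakier with age. That mechanism is unproven, and the timing may vary with strain and protocol. Some positives could be new proheterocysts, but they're unlikely to explain most cells labeling. A real dip in rRNA is the next possibility, though I'd expect dim cells rather than blank ones. Also check a no-probe or NON338 sample at 50 hours, because heterocyst pigment levels change and returning autofluorescence could pass for labeling.

The quickest test is to split your remaining 25-hour material and give it 0, 1 or 10 mg/mL lysozyme in Tris-EDTA for 30 minutes at 37°C, then hybridize as usual with the 16- and 50-hour samples alongside. Attach the filaments to coated slides first, since ethanol-fixed vegetative cells may lyse before heterocysts open. If the signal returns, access was the problem. A negative result won't exclude that, because lysozyme attacks peptidoglycan rather than the outer layers, so also sonicate an aliquot briefly. Labeling in cracked or detached heterocysts, especially near the poles, points to the envelope.

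On the next run, sample at 16, 20, 25, 32, 40 and 50 hours to map the gap, and fix a parallel set in 4% formaldehyde for one to two hours so it tolerates digestion better. Keep time in ethanol equal, for example by staggering the step-downs, because processing together can still mean different storage times. Stain a separate aliquot with Alcian blue, and score thick envelopes and polar granules in the hybridized cells to confirm that the late positives are mature. Record the fraction labeled at each stage and time, since those that recover may be an aging subset.

If the 25-hour heterocysts still stay blank, cryosections bypass the envelope, and weak signal in cut-open heterocysts would then support a real drop in rRNA. I'd avoid CARD-FISH here, as its enzyme-linked probe is even harder to get in.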